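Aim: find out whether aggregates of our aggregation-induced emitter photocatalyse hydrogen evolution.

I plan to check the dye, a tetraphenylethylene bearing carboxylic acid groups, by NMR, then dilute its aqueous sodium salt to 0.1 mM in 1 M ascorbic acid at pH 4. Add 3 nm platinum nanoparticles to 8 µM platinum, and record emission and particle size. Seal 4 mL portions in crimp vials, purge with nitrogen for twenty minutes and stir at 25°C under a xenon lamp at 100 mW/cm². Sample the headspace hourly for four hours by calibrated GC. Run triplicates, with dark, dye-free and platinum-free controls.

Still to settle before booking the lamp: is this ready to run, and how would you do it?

The first thing to establish is whether the dye will be aggregated under reaction conditions. At pH 4, a good share of its carboxylates will be protonated, and the concentrated ascorbate buffer will screen the remaining charge, so aggregation is likely. You measure emission and size in the actual mixture, which avoids assuming that behaviour in water carries over. Some dye may stay dissolved, but free tetraphenylethylene loses its excitation very rapidly through twisting, making it a poor competing sensitiser.

Ultraviolet light from the xenon lamp could produce some hydrogen from ascorbate and platinum alone. Your dye-free control measures that, although it is not optically identical, because the aggregates absorb and scatter light. Their main effect should be to shade the background reaction, so subtraction would tend to understate the dye's contribution. I would not add a visible-only filter by default, since it could remove much of this dye's near-ultraviolet absorption.

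The dye might also be consumed, for example by photocyclisation, instead of acting catalytically. Each vial holds 0.4 µmol, so a one-off reaction would give hydrogen on roughly that scale. Your calibrated time course can show whether production goes well beyond it. Donor depletion and pH drift are unlikely with 4 mmol of ascorbic acid and ascorbate near the pKa. Platinum may clump or attach to the aggregates at this ionic strength, but attachment could help electron transfer, and clumping would mainly cost activity. Hydrogen is poorly soluble, so little will escape headspace measurement in identically filled, stirred vials.

I would book the lamp and run it as planned. I am fairly confident that none of these risks undermines the test. Sustained, light-dependent hydrogen above the controls and several times the amount of dye would support photocatalysis by the aggregates, while a negative result would apply only to these conditions.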